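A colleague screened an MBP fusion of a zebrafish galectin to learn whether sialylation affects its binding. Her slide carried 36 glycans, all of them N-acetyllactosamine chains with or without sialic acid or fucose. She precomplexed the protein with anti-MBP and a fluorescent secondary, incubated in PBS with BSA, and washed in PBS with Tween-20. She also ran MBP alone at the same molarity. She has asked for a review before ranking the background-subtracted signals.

Most people would first check the replicates against the tag control and then rank the signals, and that is the right course here.

An MBP fusion needs extra care when the surface carries starch fragments or related α-glucans. The tag binds those itself, and even 10 mM maltose can leave it on maltotriose and longer maltodextrins. Such slides call for the tighter competitor maltotriose, at 10 mM during binding and 1 mM in washes.

Her slide contains only N-acetyllactosamine chains and their sialylated or fucosylated forms. None is an α-glucan, so the tag's sugar site has no printed ligand. Adding a competitor would remove nothing, and there is no reason to repeat the run.

She should inspect the images for smears and saturated spots, retain glycans positive in all replicates and negative with MBP alone, and rank their mean intensities. The control remains useful for detecting ordinary sticking by the tag or antibodies. She can then answer her question by comparing each sialylated chain with its unsialylated counterpart.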